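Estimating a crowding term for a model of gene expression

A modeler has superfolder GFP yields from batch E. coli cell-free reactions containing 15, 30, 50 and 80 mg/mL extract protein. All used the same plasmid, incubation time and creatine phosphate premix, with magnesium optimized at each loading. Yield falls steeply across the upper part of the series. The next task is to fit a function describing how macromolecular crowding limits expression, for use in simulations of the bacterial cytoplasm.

These yields should not be fitted until nucleotide supply has been varied. The optimal nucleoside triphosphate (NTP) level increases with extract concentration, so a fixed premix moves progressively further from the optimum along the series. Magnesium optimization does not remove this effect. A fitted crowding term would absorb a loss that two or three times the NTPs could largely reverse.

The input data are rebuilt as follows.

1. Verify each loading as final protein concentration, without counting RNA.
2. Supply NTPs apart from the premix, in multiples of a base dose of 1 mM each ATP and GTP and 0.67 mM each CTP and UTP.
3. Hold creatine phosphate at 80 mM and creatine kinase at 0.4 mg/mL. Begin the densest reaction with a double dose and about 14 mM added magnesium.
4. Test one, two and three doses at every loading, adding half steps for intermediate loadings and extending toward six where yield still increases. One high dose throughout would bias the curve too, because it inhibits the dilute reactions.
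5. Optimize magnesium again near each peak. Account for extract carryover and about 3.3 mM of magnesium-binding nucleotide per dose.
6. Separate unboiled samples by SDS-PAGE and read the fluorescent GFP band against purified standards on that gel. This avoids autofluorescence, which grows with loading.
7. Replicate on different days and confirm that the peak moves toward higher NTPs as extract increases.
8. Fit the best yield at each loading, or include NTP concentration explicitly in the model. A different energy source requires a new grid.

The revised curve will probably be much flatter, although it is unlikely to rise far above the standard reaction. Any remaining decline is not necessarily caused by crowding. The reason for the NTP effect is itself unresolved, and it should not be modeled simply as a shortage of transcription substrates, since ATP or ADP alone can also restore activity. Evidence across extract preparations is thin, so check a second preparation before generalizing.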